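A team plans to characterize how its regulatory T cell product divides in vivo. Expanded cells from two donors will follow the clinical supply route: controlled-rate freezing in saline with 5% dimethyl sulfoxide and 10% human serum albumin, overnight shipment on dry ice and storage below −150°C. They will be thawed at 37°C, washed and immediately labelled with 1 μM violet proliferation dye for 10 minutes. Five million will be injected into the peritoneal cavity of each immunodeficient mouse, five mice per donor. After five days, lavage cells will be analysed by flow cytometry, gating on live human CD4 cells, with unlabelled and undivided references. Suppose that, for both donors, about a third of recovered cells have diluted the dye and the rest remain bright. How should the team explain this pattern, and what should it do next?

Let's start with what dye dilution relies on. It was developed largely on fresh, resting lymphocytes, which have intact membranes, active esterases and similar protein content, so they label evenly and halve their signal at each division. Our cells are expanded and freshly thawed, so they may give broader peaks. However, washing removes the albumin that would compete for dye, surviving cells retain esterase activity, and we gate out dead cells. To mimic division, a third of the live cells would have to lose at least half their label relative to the rest. That is unlikely with a covalent dye and an appropriate undivided reference, although exact generations may be blurred.

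Could freezing have left some survivors unable to divide? It could, and fresh cells might divide more. But we want to characterize the clinical product, which is itself frozen, shipped and thawed this way. Any lasting effect belongs in our measurement, and we do not need a fresh comparison to answer this question. Nor does a bright majority imply damage, since regulatory T cells make little IL-2 and receive limited stimulation in these mice.

We also need to keep the denominator straight. Dividing cells multiply their representation, so a third of recovered cells does not mean a third of injected cells. As a rough illustration, two divisions each would imply that about 11% of the founders represented in the lavage had divided, ignoring differential death and migration.

We should report that, for both donors, a subset of the product divides in vivo within five days, while most cells recovered from the peritoneum have not divided. Next, we should carry on with the same supply route, estimate precursor frequency where the peaks allow it, record absolute recovery, and stain for FOXP3 and CD25 to check that the dividing cells retain their regulatory phenotype.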